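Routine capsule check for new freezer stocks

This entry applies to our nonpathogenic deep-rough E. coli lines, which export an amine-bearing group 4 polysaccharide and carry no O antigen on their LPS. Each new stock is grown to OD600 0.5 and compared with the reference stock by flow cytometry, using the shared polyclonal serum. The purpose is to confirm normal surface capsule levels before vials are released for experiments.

1. **Fix before washing.** Resuspend one gently spun pellet in 0.5% formalin in PBS at 2 × 10^7 cells/mL. Live cells can stain dimly and unpredictably, probably through shedding.
2. **Shake overnight at room temperature.** The capsule's amines probably become cross-linked, holding it down, while polyclonal binding can remain strong.
3. **Wash and stain afterward.** Reversing the order does not recover lost signal.
4. **Validate each line once.** Evidence is narrow, so confirm brighter, steadier staining than in live aliquots, with polymer-negative and preimmune controls remaining blank.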